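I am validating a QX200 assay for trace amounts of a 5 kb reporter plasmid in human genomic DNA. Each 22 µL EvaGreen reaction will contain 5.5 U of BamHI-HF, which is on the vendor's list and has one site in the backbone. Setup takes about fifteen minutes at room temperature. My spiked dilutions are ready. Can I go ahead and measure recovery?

First see whether your plasmid actually becomes linear. In this supermix, BamHI-HF may need 37 °C, and plasmid left supercoiled can amplify poorly and be undercounted. Support for this is slim, but checking is quick. Load your reaction with 140 ng of plasmid and incubate duplicates for 15 minutes, one at room temperature and one at 37 °C. On a gel, compare them with uncut plasmid and a digest in BamHI-HF's own buffer. Before generating droplets, use the condition that converts the fast supercoiled band into the linear 5 kb band.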